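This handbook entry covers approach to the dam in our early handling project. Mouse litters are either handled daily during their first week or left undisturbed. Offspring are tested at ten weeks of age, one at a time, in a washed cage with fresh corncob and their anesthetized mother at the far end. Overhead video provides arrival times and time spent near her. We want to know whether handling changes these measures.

Use fresh corncob as planned. Entirely clean bedding is a problem for pups around 13 days old, which may freeze even with their mother present unless about 30 cc of soiled home bedding is added per 100 cc of clean. These offspring are ten weeks old. Adult mice ordinarily explore a new cage readily, so the reason for that addition does not apply, and a clean floor is the appropriate odor control.

1. Bring the animals to the room at a consistent time of day and let them settle for a fixed period, since transport and daily rhythms affect activity.
2. Lay the same volume of clean corncob in a washed, dry cage for each trial. This gives every animal the same background.
3. Anesthetize the dam under the approved protocol, keep her warm, and monitor her breathing. Position her identically each time so that the route to her is constant.
4. Release one mouse at the opposite end and record for a duration fixed in advance. Balance testing order across groups so that order cannot mimic a handling effect. Stop if the mouse bites or otherwise endangers the dam.
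5. Discard the bedding, wash and dry the cage, and add new corncob. Urine marks left by one adult can redirect the next.
6. Outline zones beside the dam's belly and back, and score the video without knowing the group. Report entry into either zone, latency, combined time in both, and average distance to the closer one, because arriving and staying are different behaviors.
7. Record immobility and distance traveled as well, so that a general change in activity is not read as social interest.
8. Retain animals that never enter a zone as censored observations, since dropping them would bias latencies downward.
9. Test several offspring per litter, and account for sex and litter in the analysis, because handling was assigned to whole litters.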